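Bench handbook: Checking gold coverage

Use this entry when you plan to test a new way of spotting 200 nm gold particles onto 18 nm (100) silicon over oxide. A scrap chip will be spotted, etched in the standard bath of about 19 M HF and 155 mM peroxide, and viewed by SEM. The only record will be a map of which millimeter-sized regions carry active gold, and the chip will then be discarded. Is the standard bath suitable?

1. Identify what the etch must deliver. On this film, the standard bath drives 200 nm gold sideways and produces narrow slits up to a few micrometers long. Work that needs round pores therefore calls for about 20 mM peroxide at the same HF strength. A coverage map needs only a mark, and a slit reveals active gold as well as a pore does.

2. Compare the travel with the scale of the map. A few micrometers of movement is negligible across a millimeter-sized region.

3. Mix the standard bath fresh under full HF precautions, because a small skin exposure can be lethal.

4. Tape the back of the scrap, etch for the usual time, rinse and dry. Consistent handling keeps maps comparable.

5. Examine several SEM fields in each region so that sparse marks are not missed. Count slits, tracks and pores alike as signs of activity.

6. Record each region as active or inactive. Shape does not enter that score, so use the standard bath unchanged.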